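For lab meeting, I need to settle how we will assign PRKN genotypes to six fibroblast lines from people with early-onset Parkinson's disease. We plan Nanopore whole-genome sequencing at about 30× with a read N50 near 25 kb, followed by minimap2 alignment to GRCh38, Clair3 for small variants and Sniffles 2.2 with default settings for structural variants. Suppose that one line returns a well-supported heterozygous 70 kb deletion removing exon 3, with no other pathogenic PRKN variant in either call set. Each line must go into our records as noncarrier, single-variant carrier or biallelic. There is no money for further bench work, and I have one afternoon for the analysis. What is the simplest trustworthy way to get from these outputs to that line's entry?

Can I simply enter this line as a single-variant carrier? The deletion is well supported, and losing exon 3 shifts the reading frame, so I can exclude noncarrier. But a biallelic line whose second variant went uncalled would produce exactly the same output, and early-onset disease with one pathogenic allele makes that a serious possibility.

Could I have missed a small coding variant? That is unlikely at 30×, although the remaining copy of exon 3 will have only about half that depth. A deep intronic variant might be called without being recognized as pathogenic, which I cannot resolve in an afternoon.

Could I have missed a second structural variant? This is my main concern. PRKN spans about 1.4 Mb in a fragile region, and its rearrangements often exceed 25 kb reads. Default Sniffles filters can discard large events when coverage does not behave as expected. A duplication overlapping the deletion on the other chromosome could have its depth gain canceled, while an inversion could break the gene without changing depth at all. Finding one deletion does not show that the caller would find either.

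Would I need new data to see them? Probably not, because reads crossing their junctions should still be in the alignment, even if the other breakpoint lies megabases away.

So what will I do? Before making the entry, I will inspect the alignments across all of PRKN and its flanks in IGV, looking at binned depth and clusters of split or clipped reads, and following their supplementary alignments. If a second gene-disrupting event appears, I will check its phase using breakpoint reads and nearby heterozygous variants. I will enter biallelic if it lies on the other chromosome, marking that as presumed if phase is unresolved. Otherwise, I will enter single-variant carrier, meaning no second variant detected. I think carrier is somewhat more likely, but I would trust it only after that inspection.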